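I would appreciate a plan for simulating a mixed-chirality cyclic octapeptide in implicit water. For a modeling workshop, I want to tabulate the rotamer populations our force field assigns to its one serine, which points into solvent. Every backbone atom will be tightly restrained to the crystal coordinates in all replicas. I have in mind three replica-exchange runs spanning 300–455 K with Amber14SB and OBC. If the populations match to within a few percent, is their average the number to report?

It is, and your single protocol will do the job.

The time to distrust matching runs on a cyclic octapeptide is when the simulation has to find the ring's fold. Backbone torsions in a closed ring are coupled, and repeats can all linger in one non-native basin while another sampler or force field prefers a different one. That is why fold prediction draws on several protocols at once.

In your setup, the restraints supply the fold from the crystal. The ring cannot enter a wrong basin, so it makes no difference whether slow torsions or the solvent model would have kept it there. What remains is a small, exposed side chain turning over low barriers, which replica exchange samples easily. Its populations under your chosen model are exactly what the table is meant to show.

Proceed as follows:

1. Prepare the peptide from the crystal coordinates, add hydrogens, and assign Amber14SB with OBC.
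2. Apply your backbone restraints with the same reference and force constant at every temperature, and minimize.
3. Launch three runs over your planned temperature range, giving each its own seed and initial velocities.
4. Set aside the first tenth of each for equilibration, and extract the remaining 300 K snapshots.
5. Measure the serine χ1 angle in every snapshot and assign it to the nearest of the three wells, at −60°, +60° and 180°, allowing for the wraparound at ±180°.
6. Convert the counts to fractions within each run, then calculate the mean and standard deviation across runs.

Report the three mean fractions with their spread, and caption the workshop table as Amber14SB/OBC rotamer populations at 300 K on the crystal backbone.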